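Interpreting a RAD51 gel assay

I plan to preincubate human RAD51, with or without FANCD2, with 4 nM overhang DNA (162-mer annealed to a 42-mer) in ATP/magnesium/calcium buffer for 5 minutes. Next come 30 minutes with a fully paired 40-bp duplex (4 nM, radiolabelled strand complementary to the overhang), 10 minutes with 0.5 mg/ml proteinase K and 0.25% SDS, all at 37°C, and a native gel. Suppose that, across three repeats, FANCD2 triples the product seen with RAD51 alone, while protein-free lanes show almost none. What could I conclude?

The gel reports where the labelled strand sits after deproteinization, so a wrong conclusion could arise if product formed during the stop. Free labelled strand could indeed find 4 nM overhang DNA within minutes. However, it must first leave its partner, and a fully paired 40-bp duplex in divalent cations at 37°C is roughly 30 degrees or more below its melting temperature. Neither proteinase K nor 0.25% SDS appreciably destabilises it. The protein-free lanes also pass through this stop, so their near absence of product shows that spontaneous melting and leftover single strand contribute little.

What those lanes cannot see is a strand liberated by protein and annealed afterwards. RAD51 alone is an established strand exchange protein under ATP and calcium conditions, but the FANCD2 preparation could carry a helicase or nuclease that exposes the labelled strand. To explain the tripling, that activity would have to yield twice as much product as RAD51 itself. This is unlikely for well-purified protein, although a FANCD2-only lane is worth adding to check that the increase requires RAD51. Excess unlabelled copy of the labelled strand in the stop mix would also block late annealing, but nothing here makes that artefact likely.

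The supported conclusion is that FANCD2 stimulates RAD51-mediated strand exchange about threefold under these conditions, with the FANCD2-only lane expected to be close to background. Product should be quantified as a fraction of total label per lane. A single 30-minute endpoint does not give a threefold rate increase, distinguish better filament loading from stabilisation or duplex capture, or establish the same role in cells.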